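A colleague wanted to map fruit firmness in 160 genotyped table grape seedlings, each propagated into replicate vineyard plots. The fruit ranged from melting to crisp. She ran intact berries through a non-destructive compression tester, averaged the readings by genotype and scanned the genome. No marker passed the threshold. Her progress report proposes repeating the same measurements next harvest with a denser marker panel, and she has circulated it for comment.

Before buying markers, she should test whether the measurement is losing genetic signal. In strawberry, separate hand scores of skin and flesh can give considerably better heritability and prediction than whole-fruit compression. A possible reason is that compression mixes skin, flesh, size and turgor into one number. That explanation is untested, the strawberry evidence is limited, and the advantage may not carry over to grapes. Her next harvest can show whether it does.

The essential change is to record the two tissues separately. She should train her assessors together on a skin scale from 1, very fragile, to 9, very strong, and a flesh scale from 1, very soft, to 9, very firm. A thumb rub and a gentle squeeze are starting techniques, which she should try on contrasting grapes and then standardize.

She should assess ripe berries on the day they are picked, running the tester before anyone squeezes them. Three berries from each of five plots can suffice in strawberry, although grapes may need more. Every record needs both scores, the assessor and the date.

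For each trait, she should fit score = genotype + date + assessor + error, treating genotype as fixed and date and assessor as random. Likelihood ratio tests will show whether those random terms and block are needed. The adjusted means go forward, weighted by replication.

She can then compare the methods in two ways. Heritability is Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate number from a fit with genotype random. Predictive ability is the correlation of genomic predictions with held-out means, averaged over about 100 random 80:20 splits.

Both hand scores should stay unless compression does at least as well on both criteria. Mere correlation between the methods would not establish that. If she can sacrifice berries, a penetrometer also deserves a place in the comparison.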